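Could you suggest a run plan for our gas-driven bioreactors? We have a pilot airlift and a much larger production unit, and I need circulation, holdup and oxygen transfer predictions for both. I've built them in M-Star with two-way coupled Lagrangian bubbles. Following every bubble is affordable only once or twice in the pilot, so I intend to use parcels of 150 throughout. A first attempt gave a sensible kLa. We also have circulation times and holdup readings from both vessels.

Your first attempt may be circulating at less than half the proper speed. A parcel of N bubbles applies N^n times one bubble's force, where n is the third-law coupling exponent. M-Star has shipped with n = 0.5, which gives 150 bubbles the push of about twelve. Gas lingers in the slower flow and adds interfacial area, so kLa can look sensible anyway.

1. Find the exponent in your version and set it to 1. This matters most, and should recover individual-bubble velocities in the pilot. Merely reducing N leaves much of the error.

2. Choose the smallest parcel you can afford. Around 50 should run several times faster than individual tracking. Going higher saves progressively less time and biases kLa more.

3. Spend one pilot run on N = 1. Compare time-averaged velocity, holdup and kLa with the parcel run, and require each to agree well enough for your purpose.

4. Try n = 1 in the production unit, watching for an unstable free surface or local gas fractions above one. Full coupling can put too much force into single cells at that scale. If it does, try 0.9. The transmitted fraction is N^(n−1), so parcels of 150 would then deliver only about 60% of the force.

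5. If n stays below 1, run several parcel sizes at that exponent and fit U = U₁N^β by regressing log mean velocity on log N. The intercept gives log U₁, where U₁ estimates the individual-bubble velocity. Fit the production unit separately, and treat the answer as rough, since the extrapolation can be poorly constrained.

6. Test N and n as a pair against your circulation and holdup readings. A reduced exponent may mimic swarm effects that individual tracking misses in large, heavily gassed vessels, but the evidence is thin. Matching one overall time does not validate local flow or make the exponent transferable.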